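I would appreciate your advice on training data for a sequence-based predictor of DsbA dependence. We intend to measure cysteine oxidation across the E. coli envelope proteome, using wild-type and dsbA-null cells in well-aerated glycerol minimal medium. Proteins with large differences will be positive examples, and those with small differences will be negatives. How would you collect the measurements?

Protect your negatives. OmpA and some other substrates stay substantially oxidized without DsbA unless oxygen is limited, so even equally aerated cultures can teach your model false labels.

Add both strains grown in completely full 15 mL screw-cap tubes. Quench everything directly in ice-cold trichloroacetic acid (final 10% w/v), trap identically, and calculate strain differences within each oxygen condition.

To see whether this holds for your strain and medium, pilot duplicate cultures with OmpA gel shifts. If tubes increase the separation and wild type remains oxidized, collect both datasets and require negatives to change little in both.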